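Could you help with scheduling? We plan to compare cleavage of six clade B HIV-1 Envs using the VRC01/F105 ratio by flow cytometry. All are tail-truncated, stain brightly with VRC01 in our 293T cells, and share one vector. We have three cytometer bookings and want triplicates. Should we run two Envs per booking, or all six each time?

Your schedule depends on whether two antibodies will suffice, since both report on one site, and an obstructed site makes abundant protein look scarce. In some well-expressed, cleaved Envs, the glycan at 197 shields the CD4 binding site so that VRC01 barely stains, even though it neutralizes. The ratio then misleads, and PGT151 and F105 have to be judged separately against 2G12 or PGT121.

That failure requires a weak VRC01 signal, however, and yours are all bright. The site is evidently accessible, so the ratio remains a useful screen and you need no extra wells.

Run all six at every booking, from a fresh transfection each time, with your usual mock and cleavage controls. Subtract mock fluorescence, divide VRC01 by F105 within each day, and treat the three days as your replicates.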